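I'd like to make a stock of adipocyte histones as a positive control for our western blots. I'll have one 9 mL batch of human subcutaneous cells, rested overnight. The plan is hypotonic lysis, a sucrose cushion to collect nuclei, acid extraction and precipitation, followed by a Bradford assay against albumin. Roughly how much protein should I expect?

Your extraction will see only what an earlier separation delivers to it. Whenever a method is built that way, the yield reflects that separation's efficiency as much as the sample's contents.

Here everything hangs on collecting the nuclei, and in adipocytes this can give poor, erratic returns. Why is not known, and protocols may differ, but I would expect only a few tens of micrograms. You could easily take that for all that fat cells have to offer.

You can probably get two to three times as much, around 80–140 µg, by dropping the lysis and cushion. Homogenize the whole cells in 0.33 M sulfuric acid, and only then remove the oil, after 10 minutes at 250 × g. Rotate the pellet and watery layer together for 2 hours at 4°C, spin for an hour at 100,000 × g, and precipitate the supernatant. Histones should account for 60–70% of the stained protein, which is plenty for a blot control.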